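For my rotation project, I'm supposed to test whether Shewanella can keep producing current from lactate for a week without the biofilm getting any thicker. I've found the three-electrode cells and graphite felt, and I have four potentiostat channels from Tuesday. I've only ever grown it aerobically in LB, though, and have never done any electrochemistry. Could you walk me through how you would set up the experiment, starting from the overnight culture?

I'd establish a biofilm, then withhold nitrogen to restrict growth. Assuming you have MR-1, run four reactors: one harvested at the switch as a baseline, two without nitrogen, and one with it. Repeat the run for replication.

Before Tuesday, attach roughly 1 by 2 cm felt pieces to titanium wire, wet them with ethanol and rinse thoroughly, since dry felt traps air. Autoclave the cells with water inside, sanitizing the Ag/AgCl references separately in 70% ethanol. Prepare Shewanella basal medium with minerals, 20 mM lactate, 50 mM HEPES at pH 7.2 and 0.05% casamino acids. Leave out fumarate, which competes with the electrode.

Grow your LB overnight at 30 °C and wash it twice in medium. Connect the felt as working electrode, platinum or graphite as counter, and the reference close to the felt, with nothing touching. Have a labmate check the connections. Sparge with nitrogen gas, stir gently at 30 °C, and run chronoamperometry at +0.2 V versus Ag/AgCl, logging every minute. Record a few hours of sterile background, then inoculate to OD600 0.1. Current should rise within a day and level off in roughly two to three. If it is erratic, check for a bubble at the reference tip or a loose felt contact.

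At the plateau, harvest the baseline and replace the other reactors' medium with anoxic medium, rinsing once and omitting ammonium and casamino acids from the test pair. Include 1 µM riboflavin throughout, because exchanges remove the flavins that support much of the current. Keep gassing for the week, check pH and lactate daily, and refeed below 5 mM.

Compare final and baseline biomass by extracting half of each felt in hot 0.2 M NaOH for a BCA assay. Image the other half by confocal microscopy. If thickness itself must be precise, use flat graphite, which is much easier to image.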